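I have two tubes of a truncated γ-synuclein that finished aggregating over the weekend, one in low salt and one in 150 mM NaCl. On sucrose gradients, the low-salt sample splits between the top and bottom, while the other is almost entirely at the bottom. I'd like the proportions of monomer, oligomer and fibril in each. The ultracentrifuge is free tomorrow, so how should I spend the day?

Start by taking the fibrils out, since your bottom fractions may also hold dense oligomers that the gradient cannot distinguish from them.

Resuspend both reactions without sonication and hold some back. Spin known volumes in their own buffers, free of sucrose, at 100,000g for 30 minutes. Dense oligomers should remain in the supernatant. Measure s, its concentration relative to the unspun sample.

Transfer each supernatant immediately to a 10–50% sucrose step gradient (113,000g, 4 hours), alongside unspun, monomer and fibril controls. From volume-corrected gel bands of all fractions, calculate m, the share of recovered protein in the monomer control's position. The fibril, monomer and oligomer proportions are 1 − s, sm and s(1 − m), respectively.

Check recovery, and use negative-stain EM to confirm that the pellets are fibrillar and the supernatants' deepest fractions are not. Leftover fibrils call for a longer first spin. Unstable oligomers may read as monomer. Support for the dense species comes mostly from one variant, so let each tube show whether it has any.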